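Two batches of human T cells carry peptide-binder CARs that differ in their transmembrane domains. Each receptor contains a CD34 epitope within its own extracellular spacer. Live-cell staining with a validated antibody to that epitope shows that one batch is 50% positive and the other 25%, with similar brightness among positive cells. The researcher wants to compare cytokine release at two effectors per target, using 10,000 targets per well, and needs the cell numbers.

Start with what produces a positive event: an antibody binds a protein on the cell surface. Let N be the total cell count, f the stained fraction, and q the fraction of stained cells that display CAR. The number of identified effectors is then E = N × f × q.

Matching N × f between batches matches E only if q is similar. When CD34 is made as a separate protein through P2A, q is unknown. One construct can accumulate marker with almost no receptor, and an unstainable CAR then needs an anti-CD3ζ blot before normalization.

In these batches, however, the epitope belongs to the receptor chain. Staining it detects surface CAR, so q is effectively 1. Similar brightness also indicates similar receptor amounts per positive cell. No blot is needed, and the usual formula holds: N = E / f.

Each well requires 2 × 10,000 = 20,000 effectors. Plate 20,000 / 0.50 = 40,000 cells from the first batch and 20,000 / 0.25 = 80,000 from the second. Add 40,000 donor-matched untransduced cells to the first batch's wells to equalize the totals.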